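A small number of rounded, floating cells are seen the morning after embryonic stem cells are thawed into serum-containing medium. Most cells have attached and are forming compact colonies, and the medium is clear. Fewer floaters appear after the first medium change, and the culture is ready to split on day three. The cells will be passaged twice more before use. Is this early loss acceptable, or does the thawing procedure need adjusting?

This early loss is normal, and the thawing procedure doesn't need adjusting. Some cells always die from freezing and thawing, then float by the next morning. Good attachment, compact colonies and readiness to split on day three all indicate a healthy recovery.

Carry on with daily medium changes and split before the colonies merge. The two further passages you have planned should give the cells enough time to recover before use.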